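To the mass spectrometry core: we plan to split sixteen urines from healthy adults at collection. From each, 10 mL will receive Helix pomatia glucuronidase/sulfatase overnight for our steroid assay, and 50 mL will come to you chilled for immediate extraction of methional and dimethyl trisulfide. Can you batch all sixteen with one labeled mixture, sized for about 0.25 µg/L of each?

Seeing a digestion alongside spikes sized for native levels made me check your sample flow. Treating a complex specimen can multiply even those analytes whose structures suggest no bound form. With this enzyme preparation, both your odorants rise tenfold or more by an unidentified route, enough to outrun such spikes.

For that to happen, though, the measured portion has to undergo the treatment. Ours is separated beforehand and extracted fresh, so untreated concentrations are the right basis.

Yes, we'll use one mixture for the batch. Each 50 mL will get 12.5 ng of each labeled standard and be read against our routine 1:5 to 5:1 calibration.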